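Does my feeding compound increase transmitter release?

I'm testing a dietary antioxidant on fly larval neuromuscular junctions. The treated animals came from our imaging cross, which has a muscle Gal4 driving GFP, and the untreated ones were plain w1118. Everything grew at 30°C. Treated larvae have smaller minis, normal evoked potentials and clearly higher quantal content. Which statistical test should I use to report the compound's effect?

Muscle Gal4 can produce that whole pattern unaided, with minis down about a third and quantal content up about half at 30°C. No test can separate diet from genotype here. Raise your imaging cross on treated and vehicle food side by side, and compare EPSP/mEPSP per junction between those groups. Keep untreated w1118 to gauge your stock's offset, which isn't widely characterized, but don't insist that treated larvae differ from it too. A compound that blocks compensation could match it. Confirm any effect at 25°C, as hot rearing can undermine compensation when receptors are impaired.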